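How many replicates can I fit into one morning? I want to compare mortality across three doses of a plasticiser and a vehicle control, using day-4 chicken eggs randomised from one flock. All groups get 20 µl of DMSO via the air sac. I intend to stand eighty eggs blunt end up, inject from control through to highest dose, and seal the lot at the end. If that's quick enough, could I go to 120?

Differences in egg quality are the usual worry, but randomising from a single flock deals with those. Before choosing a number, notice that your specimens are treated in sequence and released together, so each waits a different time. Whenever waiting can itself do harm, treatment order becomes a second treatment, and enlarging the batch makes it stronger.

For early embryos, even a few minutes upright after this injection is reported to increase deaths. The probable explanation is that the embryo floats directly below the air sac and encounters undiluted solvent, though neither the mechanism nor the size of the effect is confirmed. Your controls would stand longest and your highest dose for the shortest time. That could inflate background mortality and flatten a real dose response, making the plasticiser look safer than it is. Forty more eggs would only lengthen the waits.

Build the schedule around a complete cycle for one egg: disinfect, drill, inject, seal and lay horizontally, with only seconds between dosing and lying down. Notes come afterwards. Have the solutions, labels and molten paraffin ready beforehand, and interleave the four groups in the handling order. Return the eggs on their sides to random incubator positions, without standing them to soak.

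Time that cycle in a vehicle pilot and let it set your capacity. If the replicates you need won't fit, use two sessions, each with day-4 eggs and all four groups, and keep laying down every egg before starting the next.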